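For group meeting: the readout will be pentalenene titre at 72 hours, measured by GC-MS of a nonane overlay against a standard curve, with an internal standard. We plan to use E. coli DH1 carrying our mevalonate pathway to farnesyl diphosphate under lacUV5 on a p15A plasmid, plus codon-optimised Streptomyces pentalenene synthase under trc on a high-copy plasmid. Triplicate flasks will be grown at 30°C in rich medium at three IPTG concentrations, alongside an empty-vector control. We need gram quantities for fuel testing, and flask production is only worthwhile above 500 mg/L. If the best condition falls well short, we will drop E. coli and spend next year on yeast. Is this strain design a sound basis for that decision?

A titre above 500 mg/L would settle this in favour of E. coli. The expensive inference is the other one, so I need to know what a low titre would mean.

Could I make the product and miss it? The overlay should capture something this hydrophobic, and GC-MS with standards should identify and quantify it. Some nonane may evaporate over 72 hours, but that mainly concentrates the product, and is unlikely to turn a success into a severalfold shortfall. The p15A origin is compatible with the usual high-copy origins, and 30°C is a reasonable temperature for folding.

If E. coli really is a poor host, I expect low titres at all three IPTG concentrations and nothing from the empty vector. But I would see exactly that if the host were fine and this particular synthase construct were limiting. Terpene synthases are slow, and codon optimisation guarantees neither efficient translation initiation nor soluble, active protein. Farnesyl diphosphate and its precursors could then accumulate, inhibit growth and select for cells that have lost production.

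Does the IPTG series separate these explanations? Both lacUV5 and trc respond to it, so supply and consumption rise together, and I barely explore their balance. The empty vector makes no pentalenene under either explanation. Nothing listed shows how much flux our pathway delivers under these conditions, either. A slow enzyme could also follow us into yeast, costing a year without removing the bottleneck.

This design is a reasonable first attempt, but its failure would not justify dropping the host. What I need to learn is whether more synthase, with the same precursor supply, gives more pentalenene. The gene is already codon-optimised and on a high-copy plasmid, so the promoter is the obvious remaining way to make a large change. T7 would provide that, although plain DH1 lacks its polymerase and I would need the DE3 lysogen.

I could not have predicted from the design whether trc already makes enough. Experiments have found that it may not, and that moving a bacterial sesquiterpene synthase to T7 can roughly triple the titre. This rests on only a few enzymes, and some gain little, so I need the direct comparison. A change of that size could turn an apparently hopeless result into one above our cutoff.

I will put pentalenene synthase under T7 on the high-copy plasmid in DH1(DE3), leaving the mevalonate pathway under lacUV5 on p15A. The trc version will run beside it in the same host, with the same three IPTG levels and 72-hour readout. A clear rise would show that the original construct understated what E. coli can do. We should consider the year in yeast only if the stronger construct also falls well short of 500 mg/L.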